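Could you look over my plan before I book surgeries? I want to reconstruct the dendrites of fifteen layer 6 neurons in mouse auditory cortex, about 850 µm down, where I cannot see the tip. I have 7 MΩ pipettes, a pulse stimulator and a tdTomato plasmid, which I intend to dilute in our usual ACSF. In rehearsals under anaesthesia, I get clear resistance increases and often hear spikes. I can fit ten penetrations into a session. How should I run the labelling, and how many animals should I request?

The change that matters most is to replace your ACSF with potassium gluconate internal solution. ACSF can give convincing contacts while labelling nothing, so your rehearsals cannot validate it. Sodium entering permeabilised cells may harm them, although that explanation is untested.

Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add your plasmid at 50–300 ng/µl, include a fluorescent dye to reveal clogs, and filter.

Your pipettes are suitable. Enter at about 150 mbar and reduce to 15 mbar at search depth. Advance 2 µm per second, stopping when resistance has climbed over consecutive steps to 8–10% above baseline. Release the pressure without suction. A further climb suggests good contact, whereas a sharp drop means you should clear the tip and search on.

Listen for 1–2 minutes. If the cell is silent, inject single 2–5 ms pulses of 10–200 nA, and leave any contact that never fires. For confirmed neurons, start near −12 V, giving 0.5–2 ms pulses at 50 Hz for about one second. Log each position and depth, keep sites at least 200 µm apart, and perfuse after 4–7 days.

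For your request, divide the cells needed by the product of penetrations per mouse, yield per penetration and usable fraction. Assume about one label per six penetrations, with 70% in the right layer and fully filled. That gives 15 ÷ (10 × 1/6 × 0.7), or about thirteen mice, plus pilots. Spike confirmation and tuning may improve this, but do not count on it yet.

The solution advice rests on one laboratory's experience, so process two or three brains first, match cells to your log, and revise both rates. If good contacts yield nothing, recheck the solution and plasmid. If you find clusters, lower the voltage.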